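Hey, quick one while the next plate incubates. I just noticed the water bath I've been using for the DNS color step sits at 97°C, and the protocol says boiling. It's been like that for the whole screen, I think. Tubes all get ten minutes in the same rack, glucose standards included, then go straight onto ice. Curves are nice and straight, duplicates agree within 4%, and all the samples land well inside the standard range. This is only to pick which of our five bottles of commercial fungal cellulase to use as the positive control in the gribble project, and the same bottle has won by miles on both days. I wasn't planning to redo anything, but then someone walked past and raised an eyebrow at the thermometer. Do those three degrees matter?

No, those three degrees don't matter here, and there's nothing to redo. Ten minutes at 97°C develops DNS color perfectly well, and plenty of nominally boiling baths run at that temperature. Any slight reduction in color applies to the glucose standards too, since they share the rack, so the curve accounts for it. With straight curves, close duplicates and the same clear winner twice, you have your positive control.

Write "97°C for 10 minutes" in the method and keep it that way for the gribble work. It's also worth noting the winning bottle's lot number and setting aside some aliquots, so that you have the same control throughout the project.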